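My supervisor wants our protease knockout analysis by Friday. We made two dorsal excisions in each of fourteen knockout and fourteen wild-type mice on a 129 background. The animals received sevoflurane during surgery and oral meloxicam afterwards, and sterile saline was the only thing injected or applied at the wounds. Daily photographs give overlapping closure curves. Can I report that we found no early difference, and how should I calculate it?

Yes, provided the numbers agree with the plot. Overlap needs a further experiment when bupivacaine has been injected at the site, since it can slow early healing and hide a genotype effect. That finding varies across laboratories, and anyone using the drug should check it against saline. Your sites received only saline, so the ordinary comparison is appropriate.

Have the images measured under coded labels. Convert each wound's areas to proportions of its original area, p(t), and compute the early area under the curve as p(0)/2 + p(1) + p(2) + p(3) + p(4) + p(5)/2. Average the two wounds within each mouse, leaving fourteen values per genotype. Report the difference in means with its 95% confidence interval, and give time to closure separately.

If the interval spans zero, say that you detected no early difference in 129 mice under this protocol, and state how large a delay remains compatible with the data. List your anaesthesia and analgesia in the methods. You need no additional treatment arm for that conclusion.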